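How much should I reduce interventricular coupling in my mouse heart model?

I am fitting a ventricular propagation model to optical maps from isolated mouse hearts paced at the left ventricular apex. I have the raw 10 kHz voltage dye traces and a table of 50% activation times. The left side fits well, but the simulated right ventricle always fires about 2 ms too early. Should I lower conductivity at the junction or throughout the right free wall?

Either change could build an optical artifact into your model as a tissue property. Upstrokes over the thin right wall often have a second, slower phase, probably from the septum. It adds amplitude and delays the 50% crossing by roughly 2 ms, which is your entire mismatch.

Rebuild the fitting targets first. Inspect minimally filtered traces and mark where a fast rise is followed by a slow climb. Overlap with the poorly fitted region points to artifact. Retime all sites at the peak Savitzky–Golay derivative, choosing the shortest stable window and confirming that the peak lies on the initial fast phase. Map the difference between the timings, then fit to each and report both.

Expect retiming to remove only about half the error, so do not tune conductivity to a remaining millisecond. These sizes are thinly supported and should not become fixed offsets. You can check them against the steepest downstroke of simultaneous unipolar electrograms. Where upstrokes have two phases, reduce coupling only if electrodes confirm the lag.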